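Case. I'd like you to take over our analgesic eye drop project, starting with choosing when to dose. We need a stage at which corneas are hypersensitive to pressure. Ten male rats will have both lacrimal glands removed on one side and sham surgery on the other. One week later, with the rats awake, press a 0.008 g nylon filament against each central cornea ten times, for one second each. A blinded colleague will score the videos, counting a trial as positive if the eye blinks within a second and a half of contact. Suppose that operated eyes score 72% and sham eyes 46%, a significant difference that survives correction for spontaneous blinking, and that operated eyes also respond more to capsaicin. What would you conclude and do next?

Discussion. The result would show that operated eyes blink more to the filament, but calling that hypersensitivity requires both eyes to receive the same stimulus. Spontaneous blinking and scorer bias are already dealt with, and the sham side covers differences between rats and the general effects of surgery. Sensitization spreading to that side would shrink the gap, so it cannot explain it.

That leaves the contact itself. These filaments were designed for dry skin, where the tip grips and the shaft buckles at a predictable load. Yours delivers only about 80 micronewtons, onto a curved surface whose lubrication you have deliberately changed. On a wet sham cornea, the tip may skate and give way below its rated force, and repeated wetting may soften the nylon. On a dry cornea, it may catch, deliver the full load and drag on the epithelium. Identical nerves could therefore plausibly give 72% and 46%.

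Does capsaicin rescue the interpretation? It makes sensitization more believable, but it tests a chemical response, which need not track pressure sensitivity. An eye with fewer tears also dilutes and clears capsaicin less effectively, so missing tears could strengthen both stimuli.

So the case rests on the filament score, and I need to ask which part of the contact it measures. The tip lands, stays for one second and lifts off, while scoring continues for another half second. Removal is a mechanical event of its own, and it too may differ on a dry, damaged surface. Blinks triggered by it would count as positive and survive the spontaneous correction, although the eye had sat through the whole press without responding.

Your 72% could thus be 70% during pressure and 2% only afterward, or 30% and 42%. The second split could mean that operated eyes are less sensitive to pressure than sham, which is conceivable if drying has injured superficial nerve endings. Wetting the eyes and repeating the same scoring would leave that ambiguity intact.

I would not select day seven yet. I would have the videos rescored blind, frame by frame, classing each trial as a blink during the press, after release, both or neither. Trials where the tip visibly skates should be excluded on both sides. The deciding measure is the fraction of presses in which lid closure starts while the tip is still on the cornea. If that exceeds sham, we can dose at one week. Otherwise, I would report the release blinking without calling it pain, and look for a later stage.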